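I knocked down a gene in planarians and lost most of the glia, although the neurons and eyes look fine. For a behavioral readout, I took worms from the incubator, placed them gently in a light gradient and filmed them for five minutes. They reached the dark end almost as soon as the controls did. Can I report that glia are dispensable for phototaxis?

**Best answer:** Not yet. Rested worms lacking glia can perform almost normally, then lag or fail after sustained stimulation. Record a baseline, shake both groups at 50 to 100 rpm under direct light for 20 minutes without warming them, and retest immediately. A brief buzz is no substitute. Check beforehand that spare controls tolerate the treatment. Scoring darker positions higher, subtract the controls' before-to-after change from the knockdowns' change. A negative value indicates a deficit that rest concealed. The evidence for this is limited, and your gene could also act outside glia.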